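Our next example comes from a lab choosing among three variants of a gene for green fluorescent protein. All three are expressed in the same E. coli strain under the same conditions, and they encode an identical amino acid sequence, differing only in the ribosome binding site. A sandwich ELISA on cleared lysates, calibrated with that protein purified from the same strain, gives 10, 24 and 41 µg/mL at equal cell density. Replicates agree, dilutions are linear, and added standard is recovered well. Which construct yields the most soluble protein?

A sandwich signal depends both on how much protein is present and on how well the detector recognizes it once it has been captured. To read concentration from a curve, we assume that sample and standard give the same signal per molecule.

When might that fail? It can fail when they are different versions of a protein, with altered residues or glycosylation. Capture may then affect the detection site differently, and readings can be severalfold wrong even with matching affinities and straight dilution plots. You would purify each version and calibrate it against itself.

Now look at where these constructs differ. The ribosome binding site affects how often translation starts, and it contributes nothing to the finished chain. Every lysate contains the same protein as the standard, made in the same host. There is no second form to calibrate.

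So we proceed normally. Fit one four-parameter logistic curve, interpolate the wells within its range, multiply by the dilution factors, and compare replicate cultures. The third construct wins, with about four times the yield of the first.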